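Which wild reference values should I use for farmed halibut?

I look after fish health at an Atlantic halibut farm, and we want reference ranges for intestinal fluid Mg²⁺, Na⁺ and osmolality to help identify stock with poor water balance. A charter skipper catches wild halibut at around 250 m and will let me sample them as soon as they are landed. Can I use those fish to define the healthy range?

Those ranges could make healthy stock look abnormal. A fish winched up from depth probably takes seawater into its intestine, swim bladder or not. At the front of the gut, Na⁺, Cl⁻ and osmolality go up and Mg²⁺ goes down, which can pass for a normal absorption pattern.

Ask the skipper to bring most back alive in aerated tanks chilled to bottom temperature. Build the ranges from these fish after quiet holding, sampling on several dates from about nine days onward until values stop drifting. Leave both reference and farm fish unfed and unhandled for at least four days. Take blood, euthanise, note gut contents, and collect matching segments, removing solids identically.

The evidence is narrow and halibut may respond differently, so also sample a few at landing to see how much capture matters. In a rested fish, gut and plasma osmolality should be close. Anterior fluid about 100 mOsm/kg higher, with high Na⁺ and low Mg²⁺, points to seawater. State that your ranges apply at surface pressure.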